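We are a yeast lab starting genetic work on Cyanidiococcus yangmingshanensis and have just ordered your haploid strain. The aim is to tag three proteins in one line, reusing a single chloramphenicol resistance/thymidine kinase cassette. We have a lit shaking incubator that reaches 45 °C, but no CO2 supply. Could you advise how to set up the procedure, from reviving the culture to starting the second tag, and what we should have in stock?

I would tag one gene at a time, selecting integration with chloramphenicol and cassette loss with 5-fluoro-2′-deoxyuridine (5-FdU, or floxuridine). Ganciclovir, the usual partner for this kinase, barely inhibits marked Cyanidiococcus, so the rare recombinants get swamped. Allow roughly two to three months per tag. Your incubator should do, since the cells grow in air, although recovery and colony formation are slower without CO2.

Stock modified Allen's (MA) medium, sulfuric acid, chloramphenicol, 5-FdU (not 5-FOA or 5-fluorouracil), PEG 4000, DMSO, cornstarch, gellan gum and multiwell plates. Revive the cells in shallow MA at the pH on the strain sheet, at 40 °C and 120 rpm, starting in dim light and rising to about 50 µmol photons/m²/s. Freeze stocks early, then run wild-type kill curves, trying 50 to 400 µg/mL chloramphenicol and twofold steps around 10 µg/mL 5-FdU, which wild type should survive.

Build each donor with 0.5 to 1 kb homology arms and the cassette downstream of the tag, between direct repeats of about 500 bp. Duplicating the gene's own downstream sequence leaves only the tag after excision and avoids sharing repeats between loci.

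Transform actively growing cells with several micrograms of linear DNA using a Cyanidiococcus PEG protocol, as the yeast lithium acetate method won't carry over directly. Include a no-DNA control. Recover for two to three days, then select in liquid for two to four weeks. Clone by limiting dilution, which I would favor without CO2, or on starch spots on gellan plates in a humid box. Check both junctions and loss of the untagged allele by PCR.

Grow two verified clones without chloramphenicol for about a week, then add 10 µg/mL 5-FdU in liquid MA, much as you would use 5-FOA for a URA3 pop-out. Include wild-type and no-drug controls. Most marked cells should be dead by day 7, but keep the culture, as recombinants grow out at about day 21, perhaps later without CO2. Clone the survivors and sequence across the locus, because thymidine kinase mutants survive too. Confirm tag expression, chloramphenicol sensitivity and no cassette by internal PCR, then freeze the line and start tag two.

Mark the liquid level on your flasks and replace losses with sterile water, because weeks at 40 °C concentrate the acid and salts.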